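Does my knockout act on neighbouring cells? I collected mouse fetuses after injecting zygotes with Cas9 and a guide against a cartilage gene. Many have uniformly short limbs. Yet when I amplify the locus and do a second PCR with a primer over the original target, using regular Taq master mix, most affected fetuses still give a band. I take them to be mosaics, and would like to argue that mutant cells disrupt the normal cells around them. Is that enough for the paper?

You first need to show that those normal cells exist. At the usual 1.5 mM MgCl₂, Taq can extend a wild-type primer on one-base indels and even three-base deletions. Your apparent mosaics could be fully edited.

The essential fix is to test both annealing temperature and magnesium on wild type and sequenced mutants, including a one-base indel. Heat alone works in some labs and fails in others, so check at your locus.

1. Make a 400–500 bp outer product normally. Set aside fetuses without one, which could reflect failed PCR or a large deletion.
2. Use a 20-base protospacer primer ending just before the PAM or on its first base, which can better reject adjacent insertions. Place a Tm-matched partner 150–200 bp downstream.
3. Try your controls on an annealing gradient in regular mix for 16–30 cycles, including 62–65 °C and Tm +4 °C.
4. Also prepare 25 µl reactions containing 10 mM Tris pH 8.3, 50 mM KCl, 200 µM dNTPs, 0.2–0.5 U Taq and 0.5–1 ng outer product. Add MgCl₂ to 0.75, 0.8, 0.85, 0.9, 1.0, 1.2 or 1.5 mM. Fix the template volume and dNTPs, since dNTPs bind magnesium.
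5. Give these 1 minute at 95 °C, then 40–45 cycles of 15 seconds at 95 °C, 10 seconds near or above Tm and 40 seconds at 72 °C.
6. Choose conditions giving wild-type bands three times running and no mutant bands. The magnesium window is narrow, typically 0.8–1.0 mM, just above where wild type fails.
7. Spike wild type into mutant template to find your detection limit. Around 1% is achievable with low magnesium.
8. Rerun the fetuses under regular and selective conditions with wild-type controls, and sequence those that lose the band.

A fetus without detectable wild type gives no support to your argument, unless it carries a functional in-frame allele. Sequence the persistent positives too, because indels outside the five bases before the PAM can pass as wild type. Even in confirmed mosaics, you would still need to show that unedited cells in the cartilage behave abnormally.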